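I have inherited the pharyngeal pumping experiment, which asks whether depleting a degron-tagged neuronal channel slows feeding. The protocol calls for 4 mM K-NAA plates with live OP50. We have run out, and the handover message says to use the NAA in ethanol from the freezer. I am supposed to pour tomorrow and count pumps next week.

That freezer stock is the free acid in ethanol, whereas the protocol uses the salt in water. Despite the shared ion, I should expect poorer lawns at 4 mM, as with IAA, and pumping responds to food. The evidence is modest, so I'll compare equally seeded plates myself.

I'll reorder K-NAA, then count pumps in a pilot on both it and IAA, with untagged worms and a matching solvent control for each. They can give different phenotypes and neither is always the better choice. Normal pumping on just one wouldn't persuade me that the channel is dispensable.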